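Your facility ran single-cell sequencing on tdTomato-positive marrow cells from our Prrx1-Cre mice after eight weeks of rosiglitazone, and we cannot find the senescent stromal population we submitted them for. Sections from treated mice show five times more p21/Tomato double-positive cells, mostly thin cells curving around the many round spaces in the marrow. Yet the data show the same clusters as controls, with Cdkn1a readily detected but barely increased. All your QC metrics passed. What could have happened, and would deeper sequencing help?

My best bet is that your senescent cells are marrow adipocytes and never reached the sequencer. Rosiglitazone expands marrow fat, Prrx1-Cre labels it, and a thin Tomato-positive rim around a round space is how an adipocyte looks in section. These cells float or burst during preparation, and QC only assesses the survivors. Deeper sequencing will not help, particularly as Cdkn1a is already readily detected.

I would proceed in this order:

1. Stain existing sections for perilipin-1, p21, Tomato and DAPI. Use confocal stacks to distinguish adipocyte nuclei from those of stromal cells pressed against them. Compare each type's number and p21-positive fraction with controls, since the fivefold rise could simply reflect more adipocytes.
2. If they are adipocytes, switch to single-nucleus sequencing of snap-frozen whole marrow. Cytoplasmic tdTomato is unreliable for sorting nuclei, so use a nuclear reporter or budget for abundant haematopoietic nuclei. A cheaper start is qPCR on the floating layer, pooled from several mice.
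3. If they are adjacent stroma, they probably floated off with the fat or resisted digestion. Check both fractions for Tomato and digest them separately, and widen the scatter gates with a 100 to 130 µm nozzle.

If recovery stays poor, use RNAscope on sections. Either way, confirm senescence with p16, lamin B1 loss or DNA damage foci, because p21 also rises during ordinary adipocyte differentiation.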